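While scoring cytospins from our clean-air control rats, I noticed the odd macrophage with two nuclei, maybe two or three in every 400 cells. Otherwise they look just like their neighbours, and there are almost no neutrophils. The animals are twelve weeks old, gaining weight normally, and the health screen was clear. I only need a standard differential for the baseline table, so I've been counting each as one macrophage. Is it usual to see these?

Yes, an occasional binucleate macrophage is a normal finding in lavage from healthy rats. Two or three in 400 cells is about 0.5 to 0.75%, which is unremarkable, particularly with almost no neutrophils, normal weight gain and a clear health screen. They generally arise when a macrophage divides its nucleus without completing cell division, or sometimes when two cells fuse.

Counting each as one macrophage is correct. They don't need their own category in a standard differential, and there is no reason to recount the slides or investigate the animals.

For consistency across the remaining slides, I would use these rules:

1. Score a cell as one macrophage when both nuclei sit within a single continuous cytoplasm. The nuclei are usually round or oval and similar in size and staining.

2. Score two macrophages when you can see a boundary between them. Cytospins press neighbouring cells together, and focusing up and down usually reveals the join. If overlap makes this difficult, move to a thinner area of the spot.

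3. Keep the same convention for every group, and continue with 400 cells per animal. Report the usual macrophages, neutrophils, lymphocytes and eosinophils, as percentages and, if you have total counts, as absolute numbers.

If these controls will later be compared with exposed animals, keep the slides, because binucleate and multinucleate macrophages can become more frequent after particle or fibre exposure. Should you notice an obvious increase then, you can score them separately on coded slides from both groups. You would want at least 1,000 macrophages per animal for that, as counts of two or three are too small to compare reliably.

For the baseline table, carry on as you are. If you want the convention on record, a line in the methods saying that binucleate macrophages were included in the macrophage count is enough.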